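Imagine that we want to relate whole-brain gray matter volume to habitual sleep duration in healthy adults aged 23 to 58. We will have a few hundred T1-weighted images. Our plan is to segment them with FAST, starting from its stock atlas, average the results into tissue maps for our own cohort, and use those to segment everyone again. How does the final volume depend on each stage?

Begin with a voxel. Its brightness reflects a mixture of tissues plus noise, so FAST must estimate its contents iteratively, and the starting point affects the answer. Starting from the stock MNI priors yields poorer agreement with manual labels than starting with none. The maps' registration may contribute.

Now write person i's aligned tissue map as Sᵢ = Tᵢ + b + eᵢ, where Tᵢ is the truth, b is the seeding error shared across people, and eᵢ is the remaining error. The cohort prior is then

mean(S) = mean(T) + b + mean(e).

A larger sample shrinks the random part of the last term, but b stays and enters the next segmentation. To remove b, run the first pass without priors.

Next, mean(T) should resemble the person being segmented. Anatomy changes with age, so average the nonlinearly aligned maps within five- or ten-year bands.

Finally, age matching clearly helps only when it reaches the final classification. Supply the averages (`-A`) with their transform to each person (`-a`), and keep them active (`-P`).

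This improves on prior-free FAST for gray matter, though not clearly for white. Our outcome is gray matter, so we drop the atlas and build the banded priors.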